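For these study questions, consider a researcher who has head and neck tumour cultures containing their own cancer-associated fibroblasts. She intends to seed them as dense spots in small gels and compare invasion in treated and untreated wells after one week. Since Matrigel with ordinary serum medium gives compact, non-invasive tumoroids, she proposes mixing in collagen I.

**What will the collagen do to her assay?**
It makes such gels contract and disintegrate at around five days, before her measurement. Shrinkage could pass for a treatment effect.

**Which gel should she choose?**
She should spot the cells on pure Matrigel at 4 mg/mL, omitting collagen entirely.

**How will she get invasion then?**
The medium provides it. She should combine complete Endothelial Cell Growth Medium 2, 1:1, with DMEM/F12 containing 10% serum and conditioned by cancer-associated fibroblasts. This gives large, invasive tumoroids on an intact gel through day seven.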